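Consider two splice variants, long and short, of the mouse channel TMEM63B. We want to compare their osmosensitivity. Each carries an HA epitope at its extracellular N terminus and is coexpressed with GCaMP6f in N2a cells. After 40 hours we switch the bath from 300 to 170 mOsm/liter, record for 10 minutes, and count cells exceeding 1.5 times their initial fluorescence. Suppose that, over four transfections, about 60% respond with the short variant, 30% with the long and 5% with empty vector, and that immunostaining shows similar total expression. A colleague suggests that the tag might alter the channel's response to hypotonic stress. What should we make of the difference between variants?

We should conclude that the short variant makes these cells more responsive to hypotonic stress than the long one does. Subtracting the 5% seen with empty vector leaves about 55% against 25%, a roughly twofold difference at similar total expression.

Could the tag have produced this? We have put the same epitope at the same position in both proteins, so any general effect on folding or gating is shared. To create the difference, it would have to act selectively on one variant, and we have little reason to expect that of a nine-residue addition at a terminus away from the spliced segment. Both constructs also respond well above the vector control, so the tag has disabled neither. It might shift the absolute percentages somewhat, but it is very unlikely to explain their order.

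We can therefore attribute the difference to splicing, and report that about twice as many cells cross our calcium threshold at 170 mOsm/liter with the short variant, using the four transfections as our replicates.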